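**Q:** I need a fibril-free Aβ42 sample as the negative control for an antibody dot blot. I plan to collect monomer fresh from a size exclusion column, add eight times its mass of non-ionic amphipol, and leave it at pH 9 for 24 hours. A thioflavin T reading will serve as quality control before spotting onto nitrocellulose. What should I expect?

**Best answer:** Most people would worry about leftover aggregates in the stock, but your column deals with those.

I'm more concerned that you will certify an absence by binding alone, in the company of something that might stick to the target. Binding reports only exposed sites. In fixed brain, astrocytes containing the reporter GFP can stain so faintly that they seem negative, probably because fixation hides the antibody's sites.

If amphipol similarly shuts out your dye, a fibril-laden control will pass inspection, and a good fibril-specific antibody might be rejected for recognising it.

Expect only a slight rise in fluorescence, and quite possibly abundant fibrils. That combination occurs when this polymer is added to monomer, although coating is an unproven explanation. If oligomers would suit your control, form them in dodecyl phosphocholine, add amphipol, and then remove the detergent with adsorbent beads. That order keeps the peptide fibril-free. Both preparations read low, so examine yours by negative-stain electron microscopy, beside peptide incubated without polymer, before you spot it.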